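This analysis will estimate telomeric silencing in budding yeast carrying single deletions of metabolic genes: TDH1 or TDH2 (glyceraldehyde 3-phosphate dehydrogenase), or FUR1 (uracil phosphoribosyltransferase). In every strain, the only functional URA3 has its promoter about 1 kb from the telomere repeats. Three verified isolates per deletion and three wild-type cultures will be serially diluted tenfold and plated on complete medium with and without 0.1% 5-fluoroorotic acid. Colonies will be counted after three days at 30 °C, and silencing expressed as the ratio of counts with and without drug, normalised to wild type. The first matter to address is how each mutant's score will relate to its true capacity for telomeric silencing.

I start with the drug: 5-fluoroorotic acid kills cells expressing URA3, so survivors should be the silenced ones. But the uracil in the medium matters just as much, because cells with URA3 off must convert it to UMP, and that requires Fur1. Without FUR1, a silenced cell starves for pyrimidines, while a cell expressing enough URA3 to grow also makes toxic fluoro-UMP. Losing Fur1 protects against fluorouracil, but fluoroorotate is activated through Ura5/Ura10 and Ura3, bypassing that protection. Even the drug-free plates and starter cultures select for cells with URA3 on.

Could the TDH deletions also alter drug sensitivity? I doubt they would do so enough to matter on a tenfold dilution series. Tdh3 supplies much of the activity, and neither deletion blocks uracil salvage or should prevent colonies appearing within three days.

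I therefore expect the tdh1 and tdh2 scores to track silencing reasonably well, probably near wild type. The fur1 score should be at or near the detection limit in all three isolates, falsely suggesting a severe defect even if silencing is intact. Extra uracil will not rescue it. I would instead measure native subtelomeric transcripts such as YFR057W in strains with an unsilenced URA3, including a sir2 control.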